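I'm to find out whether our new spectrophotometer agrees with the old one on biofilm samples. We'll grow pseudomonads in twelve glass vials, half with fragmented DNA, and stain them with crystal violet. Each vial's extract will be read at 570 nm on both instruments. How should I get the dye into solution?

I'll be measuring only what comes off a surface, which makes me pause. Unequal losses distort comparisons, as when dissection trims different amounts of sparsely populated edge from retinas and skews their cell densities. Ethanol can likewise leave more violet in DNA-treated films, hiding a real difference unless a second elution in 10% acetic acid recovers it.

For that to mislead me, though, the readings being compared must come from different extractions. Mine come from the same liquid. Whatever stays on the glass is missing equally from both instruments.

I'll use ethanol as usual, 5 mL for an hour with gentle shaking, blank both instruments with ethanol, and compare the paired readings.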